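Dear colleague,

Cut one anchor off a fluorescent tension sensor and its glow should decay quickly, signalling no force. In tissue it can decay more slowly than the working sensor's, possibly because its shape has changed, and subtraction then yields negative tension. Removing one known source of signal doesn't guarantee a blank. I thought of this on reading your plan.

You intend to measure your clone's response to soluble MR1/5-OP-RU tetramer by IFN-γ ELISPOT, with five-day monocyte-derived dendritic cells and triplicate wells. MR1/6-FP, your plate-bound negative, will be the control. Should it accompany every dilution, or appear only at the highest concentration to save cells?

Your 6-FP tetramer resembles that shortened sensor: it lacks the known stimulus, but is untested among cells that take it up. If your single control gave spots and you subtracted them throughout, you could erase real low-dose responses or turn them negative.

Run it at every dilution. MR1/6-FP that is silent on plastic can stimulate at high concentrations with dendritic cells. We don't know why, and the evidence is from one clone, so map any upturn yourself. Start both series well below 0.1 pM, and take background from dendritic cells and T cells without tetramer. Then choose a dose where 5-OP-RU is clearly active but unsaturated and 6-FP matches that background.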